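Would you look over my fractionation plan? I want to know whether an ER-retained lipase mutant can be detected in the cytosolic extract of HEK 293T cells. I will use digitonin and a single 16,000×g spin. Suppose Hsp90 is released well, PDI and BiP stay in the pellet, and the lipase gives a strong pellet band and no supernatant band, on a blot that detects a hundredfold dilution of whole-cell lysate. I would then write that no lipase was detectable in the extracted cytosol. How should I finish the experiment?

Your single spin would be enough. This kind of fractionation becomes misleading when a supernatant band is scored as cytosolic, because small membranes can stay suspended at 16,000×g and carry enclosed cargo, even with clean PDI and BiP lanes. That is when a further spin at 100,000×g earns its time.

In the case you describe, a sensitive blot finds no lipase in the supernatant. Carryover can only add to that signal, so there is nothing detectable for it to explain and nothing for a faster spin to resolve.

Finish in the ordinary way.

1. Permeabilize each sample identically. You can use 2×10^6 cells in 100 µl of buffer with 0.01% digitonin, held on ice for 10 minutes.
2. Spin at 16,000×g for 10 minutes at 4°C and lift off the supernatant without disturbing the pellet.
3. Dissolve the pellet in sample buffer and load equal cell equivalents of the two fractions.
4. Run your lysate dilutions on the same gel, so that the detection limit applies to the exposure you show.
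5. Probe for lipase, Hsp90, PDI and BiP. Released Hsp90 shows that permeabilization worked, while PDI and BiP remain the appropriate checks for ER rupture.
6. Repeat with independent cultures as you normally would.

Keep the wording you propose. Extraction may be incomplete, so the result concerns the protein you extracted and does not show that the whole cytosol is devoid of lipase. If the hundredfold dilution is visible at matched loading, you can put the extracted amount below about 1% of the cellular total.

With those readings, keep the one-spin protocol and report that no lipase was detected in the cytosolic extract, stating the detection limit.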